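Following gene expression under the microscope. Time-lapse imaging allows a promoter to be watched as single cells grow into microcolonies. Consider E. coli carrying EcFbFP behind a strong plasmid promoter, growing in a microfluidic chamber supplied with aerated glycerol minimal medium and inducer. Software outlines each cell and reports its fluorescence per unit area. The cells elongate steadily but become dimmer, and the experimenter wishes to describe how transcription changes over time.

Dimming alone cannot establish that transcription has changed. Like fluorescence/OD, this measurement reflects the concentration of fluorescent protein. For abundant EcFbFP or PpFbFP, that can fall under a steady promoter in minimal medium, most noticeably with glycerol. Protein breakdown is partly responsible, while insufficient flavin remains a hypothesis.

Choose iLOV instead, and image it alongside a GFP strain with identical promoter, vector, host and aerobic growth conditions. Subtract the autofluorescence of nonexpressing cells, check for photobleaching, and plot log intensity against time. Accept a transcriptional trend only when GFP reproduces it.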